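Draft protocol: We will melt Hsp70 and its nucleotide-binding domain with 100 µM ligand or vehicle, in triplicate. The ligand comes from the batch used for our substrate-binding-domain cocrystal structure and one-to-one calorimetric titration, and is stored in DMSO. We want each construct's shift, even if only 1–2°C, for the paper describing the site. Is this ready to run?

Comments: A vehicle-only comparison can pass off a generic effect as a specific one. In prime editing, for instance, a targeted nicking enzyme can reduce reporter protein without editing anything. With Hsp70, detergent can mimic a small, domain-dependent shift, probably by sticking weakly. Outcomes vary by laboratory, even in sign, so with an unmapped compound you would check equimolar detergent on every construct and seek saturation separately.

But a false assignment requires the melts to be your evidence for the site. Your structure already locates it, and your titration establishes stoichiometric binding. Go ahead as drafted.

1. Prepare both constructs at about 7.5 µM in identical buffer.
2. Add ligand or vehicle, keeping DMSO equal, and scan in triplicate.
3. Subtract each construct's vehicle melting temperature, and report the shifts with their uncertainties.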